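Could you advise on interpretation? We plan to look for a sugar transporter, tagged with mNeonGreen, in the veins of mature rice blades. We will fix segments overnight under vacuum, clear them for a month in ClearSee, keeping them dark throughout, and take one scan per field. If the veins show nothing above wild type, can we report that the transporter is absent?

Photobleaching is what people usually ask about, but dark storage and single scans make it unlikely.

I would look instead at the month in an extracting solution. Such treatments can take more than their intended target, and the loss then passes for a property of the sample. Proteins precipitated and unfolded to help them enter mitochondria sometimes enter less well, probably because their helpers were removed too.

Your bath is meant to remove pigment, but it can take the reporter's signal as well. Blank veins could make you dismiss a transporter that is really there, and wild type cannot reveal that loss.

In rice blades, survival depends on the exact protein, for reasons that remain unproven, and mNeonGreen is not adequately preserved even by scraping or overnight fixation. Image it alive, scraping a wet 4 cm segment and mounting it in phosphate-buffered saline with that face towards the objective. If you must clear, change the tag. You could use mTurquoise2, mKOκ or tdTomato with 1.5 hours of fixation, or mClover3 with scraping and three hours, cycling the vacuum every 15 minutes in either case.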